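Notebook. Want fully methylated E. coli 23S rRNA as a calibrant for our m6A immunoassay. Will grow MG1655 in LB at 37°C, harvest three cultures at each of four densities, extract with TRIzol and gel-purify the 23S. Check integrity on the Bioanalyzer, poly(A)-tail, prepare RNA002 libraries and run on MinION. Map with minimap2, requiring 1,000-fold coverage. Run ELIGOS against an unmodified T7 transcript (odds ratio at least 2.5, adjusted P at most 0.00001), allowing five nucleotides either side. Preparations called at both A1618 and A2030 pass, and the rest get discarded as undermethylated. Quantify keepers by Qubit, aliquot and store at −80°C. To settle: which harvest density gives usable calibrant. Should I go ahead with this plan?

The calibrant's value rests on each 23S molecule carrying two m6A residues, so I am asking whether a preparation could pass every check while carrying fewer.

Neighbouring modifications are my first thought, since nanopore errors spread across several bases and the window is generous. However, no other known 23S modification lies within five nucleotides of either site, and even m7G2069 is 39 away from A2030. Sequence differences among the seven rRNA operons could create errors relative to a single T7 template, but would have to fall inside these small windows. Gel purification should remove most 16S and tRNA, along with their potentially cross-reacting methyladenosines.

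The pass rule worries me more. A call does not prove full occupancy, but healthy MG1655 should be nearly fully methylated, so the likelier error is rejecting good RNA. Would each site be called even when fully methylated? Nothing here establishes that. ELIGOS needs excess basecalling errors, and m6A gives a weak signal that depends on the surrounding sequence. One site could be called reliably while the other stays below an odds ratio of 2.5 at any coverage. Requiring both would then discard good preparations at every density. Detectability may vary between laboratories, so it needs checking site by site in our own runs.

I would drop the two-call rule and choose the density by nucleoside LC-MS/MS, accepting close to two m6A per 23S. I would then run ELIGOS on one such preparation, and treat any site it misses there as uninformative by nanopore.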